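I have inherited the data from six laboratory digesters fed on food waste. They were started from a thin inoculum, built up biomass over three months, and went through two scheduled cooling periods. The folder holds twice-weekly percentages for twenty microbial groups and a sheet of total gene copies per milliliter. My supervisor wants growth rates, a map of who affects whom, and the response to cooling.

I could fit log-ratio Lotka-Volterra equations straight away, but that would pretend biomass never changed. My instinct is to worry about the map, since load multiplies only interactions. That instinct points the wrong way. Growth rates are what can part company entirely with an absolute fit. The map should mostly hold, and cooling effects should be safest.

So I need the totals sheet first. I will compute N = total/mean(total), and if var(N) reaches roughly 1, I will not offer growth rates based on percentages.

That rule has only modest backing, from mice, so I want both fits. I will smooth with (p + 0.001)/1.02 and pick a reference that is always detected and has the steadiest log changes. Then I will regress Δlog(pᵢ/p_ref)/Δt on earlier p and cooling, and Δlog(Npᵢ)/Δt on earlier Np and cooling. Both get ridge penalties tuned per parameter class on withheld digesters. Once I subtract the reference's absolute coefficients, three separate correlations will show my supervisor which answers depend on ignoring biomass.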